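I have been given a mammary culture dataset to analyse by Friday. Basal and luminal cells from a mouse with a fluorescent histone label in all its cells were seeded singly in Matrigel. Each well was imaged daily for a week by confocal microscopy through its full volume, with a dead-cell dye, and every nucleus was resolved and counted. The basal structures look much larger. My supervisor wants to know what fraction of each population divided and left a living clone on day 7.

The size difference makes me pause over how a well gets scored. When the score depends on spotting an organoid, a population that makes small clones loses more of its positives, and a difference in growth can pass for a difference in frequency. In that situation I would replate all the wells, even the apparently vacant ones, and look for secondary colonies.

Here, though, every nucleus was counted throughout each well. A clone of three cells is on record just as surely as a clone of three hundred. Detection does not depend on reaching a visible size, and division and survival are exactly what I was asked about. Replating would add a week without finding any overlooked clones, so I will score straight from the images.

1. I will use the first scan to identify wells that began with exactly one living labelled cell. These form the denominator, including those whose founder later died.
2. I will call a well positive if it holds at least two living labelled cells on day 7, applying that definition to both populations.
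3. I will divide positive wells by eligible wells for each population and attach a binomial confidence interval.
4. I will compare basal and luminal fractions within each cell preparation. If the files come from only one mouse, I will say that the comparison has no biological replication.
5. I will list the living cell count for every positive well and plot the distributions with their medians. That puts the larger basal structures in the report as a separate observation about growth.

The figure will be labelled as the fraction of single cells forming a living clone in seven days under these conditions. I will make no claim about stem cells, since nothing was transplanted. The existing files contain everything my supervisor's question needs, and I can start on the table this afternoon.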